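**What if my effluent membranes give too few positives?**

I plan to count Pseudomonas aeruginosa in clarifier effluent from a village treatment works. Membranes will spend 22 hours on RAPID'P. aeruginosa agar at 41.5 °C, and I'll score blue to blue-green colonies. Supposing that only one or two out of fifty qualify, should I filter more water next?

**Best answer**

Look first at what you'd be rejecting. A screen that recognises only the classic appearance throws out atypical positives, however much material you feed it. In fruit flies, screening by PCR product size can miss real mutants, possibly because their lesions are small and lie elsewhere in the gene.

Your screen is colour, and it will make the effluent look too clean at any volume. Most real P. aeruginosa colonies from effluent are brownish on this medium, and the simply blue or green ones are mainly other bacteria.

Stay at 10–80 colonies per membrane, and call blue, green, brown and mixed shades presumptive. Then streak each straight onto the same agar, up to eight per plate, for 21 ± 3 hours at 41.5 °C. Expect about a quarter to drop out, with hardly any P. aeruginosa among them. Count those that regrow in one of those shades.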